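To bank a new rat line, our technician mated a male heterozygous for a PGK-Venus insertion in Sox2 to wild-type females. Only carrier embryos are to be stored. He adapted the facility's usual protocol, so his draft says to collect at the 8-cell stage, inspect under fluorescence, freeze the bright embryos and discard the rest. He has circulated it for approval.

The cassette sits in Sox2, and the discard step comes well before the blastocyst stage. In mice, a paternal PGK reporter can become visible when its host gene turns on strongly, around eight cells at Pou5f1 but only in blastocysts at Sox2. If rats behave similarly, this protocol could throw away nearly every carrier. The mouse evidence covers just two loci, so the rat timing needs checking before anything is discarded.

He should first find when rat embryos begin strong Sox2 transcription of their own, ignoring maternal RNA and trace expression, and treat that as the provisional onset. Next, he should image individually identified embryos before and after that stage, alongside noncarriers, and genotype each one. The earliest stage that cleanly separates the genotypes becomes the sorting stage.

The expected bright fraction is 0.5 multiplied by the fraction of carriers detectable, so a working screen should pass about half the embryos. If freezing must happen at eight cells and carriers are still dark then, he should bank them unsorted.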